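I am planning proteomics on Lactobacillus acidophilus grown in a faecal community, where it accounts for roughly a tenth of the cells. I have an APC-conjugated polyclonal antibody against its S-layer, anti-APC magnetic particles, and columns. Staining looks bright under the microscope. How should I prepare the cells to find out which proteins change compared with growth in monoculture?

Add a short trypsin digestion between bead binding and the column. Other species can adhere to your target and stay attached through washing. Their peptides then enter the analysis, where those shared with L. acidophilus can look like changes in its expression. Trypsin can detach these cells without abolishing the APC signal or magnetic capture.

1. Stain with your antibody for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and leave for 15 minutes at 4 °C.
3. Wash in magnetic separation buffer with the same spin. Aspirate thoroughly, or residual serum will inhibit digestion.
4. Digest in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.
5. Apply to a conditioned column in the magnet, save the flow-through, and rinse three times with separation buffer.
6. Remove the column from the magnet and elute in 500 µL buffer.
7. Wash in protein-free buffer before lysis.

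Put your monoculture through the identical procedure. The effect on proteomics has not been measured, but trypsin probably trims surface proteins, and an untreated reference would make that loss look biological.

Before committing samples, divide one labelled preparation and omit trypsin from half. Analyse eluates and flow-throughs by cytometry, gating on pure cultures because polyclonals can weakly stain other species. Digestion should reduce unstained events in the eluate without costing target cells. Shorten it if recovery declines, and confirm surface staining microscopically. Plate and sequence too, as a mixed aggregate registers as one positive event.

At your starting abundance, purity around 95% by cytometry is a reasonable hope, although experience extends to only one strain and antibody.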